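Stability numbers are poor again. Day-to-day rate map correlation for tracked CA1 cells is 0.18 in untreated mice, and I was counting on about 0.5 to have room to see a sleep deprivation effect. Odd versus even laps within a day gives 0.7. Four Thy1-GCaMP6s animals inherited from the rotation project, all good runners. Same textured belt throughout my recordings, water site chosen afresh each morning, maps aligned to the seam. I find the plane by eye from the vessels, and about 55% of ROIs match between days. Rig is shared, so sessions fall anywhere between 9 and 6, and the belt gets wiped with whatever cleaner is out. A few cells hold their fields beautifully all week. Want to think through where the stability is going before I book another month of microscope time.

My best bet is the water site. Moving it each morning shifts reward-anchored fields relative to the seam and can trigger wider remapping. The beautifully stable cells may be the belt-anchored ones, and 0.7 within a day argues against noisy maps. If these mice first learned the task on another belt, reward anchoring may dominate on mine even after days of training, though that varies between labs.

I can test this on existing data by realigning to reward and comparing each cell's two correlations against random rotations. I'll also plot day-pair correlation against reward displacement. Recovery after realignment, or better stability when sites were close, would implicate the water.

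Next is cell matching, since vessels alone fix depth poorly. If unmistakable matches are much more stable, I need to match the live plane to a saved mean image. I'll also check that position resets every lap, because encoder slip would shift all fields together.

Cleaner odour comes third and session time last. Both are cheap to fix with my own 70% ethanol and a regular slot, which sleep deprivation requires anyway.

Before booking the month, I'll ask how and on which belts these mice were trained, give them a week with one water site, then image three consecutive days, scoring cells with reliable fields on the first. Around 0.4 to 0.5 means go ahead, though with fixed water, reward-anchored fields count as stable too. If well-matched cells stay near 0.2, I'll try richer belt cues and fresh mice trained on that one belt with a fixed reward, or compare sessions immediately before and after five hours of deprivation.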